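When does a second look count as new evidence? In conventional optical coherence tomography of the eye, collagen can alter light's polarization so that intact tissue appears as a gap. The gap recurs in slice after slice, because the instrument detects only one polarization throughout.

My cell biology reading raises the same question. A tethered cargo released by biotin can look slow after long starvation while other assays show normal export, possibly because release itself slows. More cargoes on that tether couldn't settle it. In both cases, repetition keeps the doubtful step.

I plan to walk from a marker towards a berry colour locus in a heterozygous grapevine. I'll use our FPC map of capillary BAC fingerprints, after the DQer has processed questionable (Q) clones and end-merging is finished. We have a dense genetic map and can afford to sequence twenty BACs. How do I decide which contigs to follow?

Every link in my walk will have been made and approved by one criterion, so its errors will look confirmed. Band sharing is my single polarization, and retrying at stricter cutoffs is another cargo on the same tether. A strong false match can enter the first, stringent build and survive 1e-60. I could avoid every weak merge and still walk onto another chromosome.

A high Q fraction after DQing is a clue to such chimeras, though labs disagree on its worth. I'll rank my candidates by it, taking those at roughly 20% or more first, with some random low-Q contigs to check the clue here. Then I'll test mapped single-copy markers on several clones from each part. One discordant clone gets removed or reassigned. Two or more on each of two chromosomes mean splitting the contig before I order sequence.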